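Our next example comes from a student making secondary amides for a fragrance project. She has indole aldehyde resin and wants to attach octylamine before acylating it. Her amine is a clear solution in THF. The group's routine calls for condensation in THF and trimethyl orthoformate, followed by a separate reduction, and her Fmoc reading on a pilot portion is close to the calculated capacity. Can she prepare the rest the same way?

Yes, she can. Remember when orthoformate becomes a poor choice: you are loading a barely soluble, unprotected ω-amino acid from 3:2 acetic acid/methanol. There, a large excess of 3 Å molecular sieves, removed before reduction, appears to roughly triple the loading. But look at her flask. She has a simple amine already dissolved in THF, so she has no need for that acidic solvent, and her pilot leaves little capacity to gain. She should condense with orthoformate, reduce and wash as usual, then measure the finished batch's loading.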